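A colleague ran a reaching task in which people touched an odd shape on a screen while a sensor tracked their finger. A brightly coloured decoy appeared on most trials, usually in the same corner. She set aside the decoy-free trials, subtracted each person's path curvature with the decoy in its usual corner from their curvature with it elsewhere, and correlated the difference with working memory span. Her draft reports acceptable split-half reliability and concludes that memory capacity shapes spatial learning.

The conclusion needs the trials she set aside. A hand that is strongly pulled towards decoys has more curvature to lose, so her score mixes learning with susceptibility to capture. Span could be related to either.

She should define capture, C, as curvature with the decoy elsewhere minus curvature without a decoy. Half the elsewhere trials should go to C and half to her original score, S, so that shared noise does not link them. With span as Y, she should present (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)] beside the raw correlation, each with an interval. If the association disappears, these data cannot separate learning from distractibility.

The reliability also needs another look, as a handful of unusual reachers could be holding it up. She should fit a minimum covariance determinant to odd- and even-trial scores, mark squared distances above 13.8, and give reliability and both correlations with and without those people.

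These concerns are known mainly from response times. The reanalysis will show how much they matter for reaching.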